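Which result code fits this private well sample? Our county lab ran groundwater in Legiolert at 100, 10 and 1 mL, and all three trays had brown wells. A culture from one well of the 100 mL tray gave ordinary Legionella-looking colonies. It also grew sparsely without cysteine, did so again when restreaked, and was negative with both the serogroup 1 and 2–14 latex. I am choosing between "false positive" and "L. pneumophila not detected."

Both codes risk telling the owner that the organism is absent when you have actually grown it. L. pneumophila from groundwater occasionally combines negative latex reactions with feeble cysteine-free growth that survives restreaking. Use a presumptive code until you have a species result. How widespread this is remains unknown, so don't mark it confirmed yet either.

The quickest route is mip qPCR straight from the tray. Pellet 1 mL of well fluid for two minutes at 13,000 × g, take it up in 200 µL of water, and give it ten minutes at 95°C. Each 10 µL reaction gets 1 µL. You can instead submit the colony for duplicate MALDI-MS, where one L. pneumophila score over 2.00 is enough.

If that well doesn't confirm, try the other brown wells, including those in the 1 mL tray, since competitors may obscure the target at larger volumes. Reserve "false positive" for when those fail too, preferably with MALDI-MS naming a cross-reactor such as Stenotrophomonas maltophilia.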